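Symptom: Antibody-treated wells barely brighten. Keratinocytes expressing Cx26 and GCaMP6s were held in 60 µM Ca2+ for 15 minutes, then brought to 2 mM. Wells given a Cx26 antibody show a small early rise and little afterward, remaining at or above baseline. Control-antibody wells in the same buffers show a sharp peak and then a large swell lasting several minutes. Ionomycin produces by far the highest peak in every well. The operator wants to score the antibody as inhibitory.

Action: Score it as inhibitory. A weak response can mislead when preincubation Ca2+ is too low, around 20 µM, because the delayed wave supplying most of the area can vanish without any channel block. That loss would also affect the controls. These controls started at 60 µM and retain both phases, so leave the buffers unchanged. Integrate each baseline-subtracted, ionomycin-normalized trace from Ca2+ addition until just before ionomycin, and report 100 × (1 − treated area / control area). Label this as percentage reduction in response, since area may track channel activity nonlinearly.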